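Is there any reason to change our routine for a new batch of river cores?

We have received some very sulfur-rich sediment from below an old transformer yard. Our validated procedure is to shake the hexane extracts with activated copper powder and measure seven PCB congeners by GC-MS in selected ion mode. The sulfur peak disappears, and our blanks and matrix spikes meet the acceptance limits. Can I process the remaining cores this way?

Yes, carry on. The form of the copper becomes a concern when you need pesticides such as heptachlor, malathion, ethion or diazinon, or are screening for unknowns. Fine powder can degrade susceptible compounds, whereas coarse, acid-activated, thoroughly rinsed granules tend to spare those pesticides, at least in solvent.

Your targets are all PCBs, which tolerate ordinary copper cleanup, and your matrix spikes confirm that it works in this sediment. Keep using the powder, run the usual blanks and spikes with each batch, and continue checking that the sulfur is removed.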